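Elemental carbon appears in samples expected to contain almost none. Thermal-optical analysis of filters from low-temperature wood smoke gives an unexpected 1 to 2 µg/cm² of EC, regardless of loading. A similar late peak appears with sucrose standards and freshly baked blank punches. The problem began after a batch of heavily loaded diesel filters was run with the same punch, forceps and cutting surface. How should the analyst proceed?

The likeliest cause is diesel soot transferred from the punch, forceps or cutting surface. A fixed amount picked up during handling explains both the independence from loading and the peak in baked blanks, which have nothing to char. Pause the samples and first separate tool contamination from an instrument problem.

Run an oven cleaning cycle, analyze a blank punch, then rerun it without opening the oven. If the rerun is clean, take that punch out, handle it with the old forceps and cutting surface, and run it again. Also compare baked filter cut with the old punch and with a clean blade. A peak that returns with handling identifies the source.

Wash the tools with laboratory detergent, sonicate in ultrapure water, rinse with isopropanol and dry fully. Scrub the inside edge of the punch, since soot lodges there and solvent will not dissolve it. Replace the cutting surface with aluminum foil baked at 500 °C for about four hours, and change it between filters.

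If the peak survives the untouched rerun, suspect residue in the boat or oven, especially if it shrinks each time. Repeat the cleaning cycle and replace the boat, then service the oven tube if necessary. A peak that stays constant points instead to a gas impurity or baseline disturbance, so leak-check, inspect the helium/oxygen supply and send the thermograms to the manufacturer if it persists.

Resume when three normally handled blanks show EC below about 0.1 µg/cm² and sucrose gives total carbon within 5% of its expected value, with negligible EC. Any excess remaining only in wood smoke calls for a check of the optical split, as these samples char heavily.

Flag everything analyzed since the diesel batch and repunch from areas that did not touch the dirty surface, where possible. The contamination is too variable to subtract reliably. In future, keep separate diesel tools and run a handling blank after each heavy batch.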